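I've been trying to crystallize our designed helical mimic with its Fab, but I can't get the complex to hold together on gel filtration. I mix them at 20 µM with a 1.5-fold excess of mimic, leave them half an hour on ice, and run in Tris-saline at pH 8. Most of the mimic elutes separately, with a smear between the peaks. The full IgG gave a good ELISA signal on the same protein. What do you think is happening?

Most likely the complex is weak and dissociates on the column, which explains the smear. An IgG can hide micromolar affinity in ELISA by binding with both arms.

Measure Fab binding by BLI or ITC, comparing pH 8 with your ELISA buffer. Fast dissociation would confirm this, while low ITC stoichiometry would suggest partly inactive Fab or mimic. Check your mimic concentration too, since some free peak is expected from the excess.

You can skip purifying the complex. Polish each partner separately, mix Fab at about 10 mg/mL (200 µM) with a 1.5 to 2-fold molar excess of mimic, and set trays directly. Run washed crystals on a gel, since Fab often crystallizes alone. If it does, raise the excess or tether the mimic to the Fab with a flexible linker. If that fails and your mimic is a grafted bundle, screen a few disulfides for tighter binding, including one joining the far ends of the helices carrying the epitope, which may hold it in its binding shape.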